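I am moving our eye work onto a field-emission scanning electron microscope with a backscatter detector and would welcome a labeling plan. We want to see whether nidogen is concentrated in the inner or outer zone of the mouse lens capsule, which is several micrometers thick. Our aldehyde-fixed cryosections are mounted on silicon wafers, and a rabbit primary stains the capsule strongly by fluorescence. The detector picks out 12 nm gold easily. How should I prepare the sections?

Plan on three antibody layers. Lens capsule is dense basement membrane, and a gold secondary can label such material sparsely even when fluorescence is strong. The probable obstacle is penetration during staining, which changing microscopes does not remove.

Block with 2% IgG-free BSA, leaving out goat serum, and apply your primary overnight at 4°C. Wash, then add unconjugated goat anti-rabbit IgG. Begin with the concentration you use for fluorescence and allow two to three hours. This bridging antibody may reach hidden primaries and give the gold more accessible places to attach. Wash again and apply 12 nm gold anti-goat at about 1:15 for two hours. After final washes, fix in 2% glutaraldehyde and prepare for scanning as usual.

The extra offset, up to about 10–15 nm, is negligible across your zones. The benefit is not established for this target, so count particles per length of capsule beside a section labeled with gold anti-rabbit. Omit the primary and the bridge in separate controls to assess background.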